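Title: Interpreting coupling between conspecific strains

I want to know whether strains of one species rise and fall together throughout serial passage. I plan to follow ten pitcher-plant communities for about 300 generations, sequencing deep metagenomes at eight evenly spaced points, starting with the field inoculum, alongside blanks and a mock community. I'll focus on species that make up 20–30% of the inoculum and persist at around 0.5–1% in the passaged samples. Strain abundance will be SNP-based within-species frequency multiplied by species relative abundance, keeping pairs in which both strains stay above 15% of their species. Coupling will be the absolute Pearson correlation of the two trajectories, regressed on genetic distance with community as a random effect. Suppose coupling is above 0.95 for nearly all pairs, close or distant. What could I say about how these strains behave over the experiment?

You could say that both strains fell sharply with their species after inoculation, but not that they stayed coupled afterwards.

Could one point dominate an eight-point Pearson correlation? Here it will. Both trajectories are multiplied by a species abundance that drops roughly 20- to 60-fold, making the inoculum an extreme shared outlier. Correlations above 0.95 can then arise even if the strains later move in opposite directions, and this ceiling hides any relationship with genetic distance.

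Reanalyse the seven passaged samples alone, and plot within-species frequencies, which remove the shared multiplier. Ratios that stay steady within sampling error while species abundance fluctuates would support sustained coupling.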